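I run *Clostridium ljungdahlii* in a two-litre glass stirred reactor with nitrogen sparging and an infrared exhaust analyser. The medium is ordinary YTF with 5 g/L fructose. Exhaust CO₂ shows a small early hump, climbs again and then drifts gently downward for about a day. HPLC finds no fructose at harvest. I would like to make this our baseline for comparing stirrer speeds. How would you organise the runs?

Fix the medium first, or every speed may give you the same nutrient-limited result. Carbon-limited batches accelerate and then stop abruptly. Your day of gentle decline suggests cells that have run out of iron but are still fermenting, which is expected in plain YTF. An empty fructose assay at harvest cannot distinguish the two.

1. Convert exhaust readings to CO₂ transfer rate by multiplying molar gas flow by CO₂ fraction and dividing by liquid volume. Assay fructose during the decline to establish that some remains.
2. Run a fructose-free culture without sugar carryover. If the early hump persists, it comes from the complex ingredients.
3. Most importantly, use one preculture to compare plain YTF with YTF containing 5.6 mg/L iron(II) sulfate heptahydrate, or 11.2 mg for two litres. This 20 µM addition should roughly halve the run and give considerably more cells.
4. Check that the rate now climbs until fructose disappears. The dose rests on limited flask experience, so increase it stepwise if a shorter plateau remains.

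Then compare stirrer speeds at a fixed iron concentration, since iron also shifts products from acetate towards ethanol.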